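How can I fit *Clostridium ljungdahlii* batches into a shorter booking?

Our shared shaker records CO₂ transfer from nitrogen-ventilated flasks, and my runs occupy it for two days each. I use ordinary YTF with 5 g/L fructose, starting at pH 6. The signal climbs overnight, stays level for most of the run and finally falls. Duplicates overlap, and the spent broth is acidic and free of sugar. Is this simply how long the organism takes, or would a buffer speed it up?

Add 20 µM iron(II), as 8 mg/L ammonium iron(II) sulfate hexahydrate, to half your flasks, and inoculate them all from one preculture.

Your level signal is the reason. A culture limited only by carbon accelerates until the sugar disappears, and then its rate drops sharply. Yeast extract and tryptone supply too little iron for this acetogen. Once that is used up, the cells ferment at a steady pace but hardly multiply. They still acidify the broth, consume everything and give overlapping duplicates, so none of those observations shows that the medium is adequate.

Sample the plain flasks during the level stretch to confirm that fructose remains. In the supplemented flasks, check that the rate now climbs until fructose is exhausted, and then take your booking time and final OD from them. You can expect about one day instead of two, with substantially more cells. That estimate rests on limited evidence, so let your own ingredient lots settle it.

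If iron helps, try a second iron salt at equal metal concentration to exclude the counter-ion. If neither iron nor other nutrients help, test buffering and product inhibition.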